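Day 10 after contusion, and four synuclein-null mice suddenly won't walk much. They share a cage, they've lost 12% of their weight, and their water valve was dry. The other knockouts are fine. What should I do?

This is most likely dehydration. Restore water and call the vet now.

- Provide a bottle they can reach, plus gel and wet mash on the floor, and warm half the cage.
- Give warmed subcutaneous saline, typically 0.5 to 1 ml each, repeating as the vet advises. Ask before giving NSAIDs, which can damage dehydrated kidneys.
- Check and express bladders, looking for cloudy or bloody urine.
- Reassess within two hours and weigh twice daily against your humane endpoints.

They should brighten within hours and regain much of the weight in a day or two. If not, the vet should look for infection or kidney injury. Collapse or unresponsiveness needs an immediate euthanasia decision.

Check the rack's other valves, postpone testing until they recover, and record the incident so it isn't mistaken for a genotype effect.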